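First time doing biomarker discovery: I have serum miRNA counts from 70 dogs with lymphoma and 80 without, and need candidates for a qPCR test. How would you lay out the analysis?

I'd use differential expression to build a shortlist, penalised regression to check that a small panel can predict, and new dogs to validate it by qPCR.

1. Check the metadata. Compare age, breed, clinic, storage time and sequencing batch between groups. Cases should be sampled before steroids or chemotherapy, and controls should ideally include dogs with illnesses that resemble lymphoma.

2. Check sample quality using library sizes, PCA and haemolysis records. Red cells release miR-451 and miR-16, so distrust candidates that track them.

3. Filter and normalise. Keep miRNAs with roughly 10 or more reads in at least 70 dogs, then apply TMM normalisation in edgeR.

4. Test for differences, adjusting for age, sex and batch. Start with an FDR below 0.05 and at least a twofold change, which is about one qPCR cycle. Favour abundant miRNAs, and plot each to check that a few dogs aren't driving it.

5. Estimate performance with elastic net logistic regression (glmnet, alpha 0.5), using fivefold cross-validation repeated 10 times. Redo all filtering, selection and tuning inside each training fold, or the AUC will be inflated.

6. Choose 10 to 15 candidates, favouring large effects and selection in at least 60% of fits. Add three stable reference miRNAs, since U6 is unreliable in serum, and a spike-in such as cel-miR-39 to monitor extraction. Check that any human assays match the canine sequences.

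7. Confirm by qPCR in your existing samples, reduce to three to six markers, and fix the model and threshold. Then test new dogs, blinded to diagnosis. Fifty per group gives sensitivity and specificity to within about 10 percentage points.

A random forest with Boruta selection is a useful alternative if you suspect distinct B cell and T cell signatures. If one miRNA performs nearly as well as the panel, take the simpler test.

Set aside serum aliquots now, so the qPCR work isn't compromised by repeated thawing.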